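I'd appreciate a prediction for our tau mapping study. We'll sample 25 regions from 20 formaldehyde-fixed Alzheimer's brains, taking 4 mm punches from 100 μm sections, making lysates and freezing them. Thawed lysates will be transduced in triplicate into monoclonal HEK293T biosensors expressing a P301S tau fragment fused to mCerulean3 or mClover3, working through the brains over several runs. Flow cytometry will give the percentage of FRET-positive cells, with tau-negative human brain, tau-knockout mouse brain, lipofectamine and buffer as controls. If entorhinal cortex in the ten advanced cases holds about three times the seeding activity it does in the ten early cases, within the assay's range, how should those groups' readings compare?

The percentage of FRET-positive cells reflects how many cells receive a seed that nucleates the reporter. Within the assay's working range, it rises roughly in proportion to seed input. Formaldehyde-fixed tissue retains seeding activity, and although fixation can lower recovery, a loss shared by both groups preserves their ratio.

Freezing and thawing could fragment or clump the seeds. Tau fibrils are robust, however, and every lysate receives the same treatment. Erasing the difference would require advanced samples to lose about two thirds of their activity relative to early samples, which is implausible after one common thaw.

Variation between runs also deserves consideration, because cell condition and transduction efficiency change the absolute percentage, and the listed negative controls do not measure that sensitivity. With a monoclonal line and a fixed protocol, shifts of roughly tens of percent are more likely than threefold ones. Across ten brains per group, these add scatter, and would hide the difference only if they were unusually large and aligned with disease stage. Mixing stages within runs and including aliquots of one positive lysate guards against this cheaply.

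The advanced group should therefore give clearly higher entorhinal readings, roughly three times the early group's after background subtraction. For illustration, an early mean of 2 percent would correspond to about 6 percent in advanced cases. The ratio may compress somewhat near the top of the range, and individual brains may overlap, but the group difference should hold, with the negative controls near zero.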